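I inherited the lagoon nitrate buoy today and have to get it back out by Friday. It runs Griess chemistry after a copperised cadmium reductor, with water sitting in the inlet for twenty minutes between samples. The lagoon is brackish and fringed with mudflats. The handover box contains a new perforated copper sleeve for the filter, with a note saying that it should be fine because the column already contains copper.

I can't accept that argument. Cadmium corrodes first and protects the coating, whereas the sleeve will leach. Lagoon thiols and chloride could stabilise Cu(I), which apparently destroys the diazonium intermediate. I could lose a fifth to most of my signal while clean standards and Cu(II) spikes look fine.

I'll fit plastic and schedule filter swaps. Before ever using the sleeve, I'll run fresh lagoon water spanning the tidal salinities through both versions, with twenty-minute holds, and compare the percentage bias, 100 × (sleeve/plastic − 1), against my replicate scatter.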